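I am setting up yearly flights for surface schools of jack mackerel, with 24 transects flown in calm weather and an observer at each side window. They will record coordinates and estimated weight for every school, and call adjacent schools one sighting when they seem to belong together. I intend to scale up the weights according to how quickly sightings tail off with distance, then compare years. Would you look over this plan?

Before scaling anything, find out whether recorded weight tails off too. In aerial work on young southern bluefin, sightings decrease with distance and grow larger, leaving school totals and biomass nearly unchanged. If your mackerel share that pattern, your multiplier could credit you with the same fish again.

First, assign schools to equal-width bands by their own coordinates. Graph summed schools and summed weight next to sighting counts and schools per sighting, and bootstrap whole transects for intervals. Let the two sums govern the choice.

Second, if the intervals exclude a meaningful decrease out to some distance w, treat everything within it as equally detectable. Divide the weight by 2wL, where L is the distance flown on transect. This gives a usable relative index, without necessarily beating a detection model for accuracy.

Third, always accept an entire sighting if any member school is inside, and check that the outside share of weight is stable across years. Recalculate the trend at w/2 to see that it agrees.

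If the sums decrease, reduce w or model detection. Otherwise, make the unscaled strip your first analysis.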